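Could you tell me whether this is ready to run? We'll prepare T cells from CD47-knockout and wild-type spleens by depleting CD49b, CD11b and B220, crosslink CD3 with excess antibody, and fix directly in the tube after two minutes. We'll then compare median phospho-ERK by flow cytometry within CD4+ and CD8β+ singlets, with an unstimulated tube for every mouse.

The usual fear is losing phosphorylation during washes, but fixing directly takes care of that. I paused longer over applying one depletion to two genotypes. When a subtype escapes removal and is commoner in one group, identical handling produces different mixtures.

That happens with this cocktail, because immature NK cells lack its three targets and CD47-deficient spleens hold more of them. In proliferation assays they take up places in the cell count and then divide, especially in knockouts. To mislead you, though, they must either be included in the measurement or have time to influence their neighbours.

You are measuring individual cells bearing CD4 or CD8β, which mouse NK cells lack. Two minutes allows neither division nor new cytokine production, and excess antibody makes small differences in T-cell number immaterial. Go ahead with the isolation and gates as written.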